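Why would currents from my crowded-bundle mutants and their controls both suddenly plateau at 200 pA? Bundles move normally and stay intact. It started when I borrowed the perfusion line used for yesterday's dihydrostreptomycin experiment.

Residual dihydrostreptomycin is very likely blocking the transduction channels, which reduces current without affecting bundle movement.

1. Swap in clean tubing, reservoir and manifold, rinse the chamber and use fresh solution. Refill the fluid jet too, if you use one, since it draws in bath solution.
2. Wash for about ten minutes and retest a control. The block is reversible, so currents should recover.
3. For a quick confirmation, compare responses at −80 and +80 mV before washing. Depolarization relieves the block, so the outward current should be disproportionately large.

If currents stay small, try a fresh cochlea and check series resistance and bath calcium. Exclude recordings made since the swap, and label that line for drug use only.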